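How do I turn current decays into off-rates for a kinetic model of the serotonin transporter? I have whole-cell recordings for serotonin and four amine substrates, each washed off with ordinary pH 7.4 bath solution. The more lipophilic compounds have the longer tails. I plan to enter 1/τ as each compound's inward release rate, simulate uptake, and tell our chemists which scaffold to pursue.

Your tails lengthen with lipophilicity, which is what a cellular reservoir would produce. These amines diffuse in as neutral bases, emerge during washing and drive fresh transport cycles. Your model could end up ranking scaffolds by how well they load cells.

Obtain new inputs at external pH 5.5, including the serotonin reference. This cuts the permeant fraction about 80-fold, although buffer washout can still be falsely slow. Apply each substrate at five to ten times its Km, then replace it directly with 100 µM cocaine, also at pH 5.5, within 100 ms. Cocaine traps transporters as they face outward again. Fit one exponential per decay.

Your ranking may collapse altogether. For compounds matching serotonin, around 3 s⁻¹, the potassium-dependent return limits the decay, so enter only a lower bound on release. For those remaining slower, model both slow release and a slow conformational transition.

Reports from different groups are mixed. Before advising the chemists, check your system with tenfold more substrate, since further slowing in cocaine suggests residual permeation.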